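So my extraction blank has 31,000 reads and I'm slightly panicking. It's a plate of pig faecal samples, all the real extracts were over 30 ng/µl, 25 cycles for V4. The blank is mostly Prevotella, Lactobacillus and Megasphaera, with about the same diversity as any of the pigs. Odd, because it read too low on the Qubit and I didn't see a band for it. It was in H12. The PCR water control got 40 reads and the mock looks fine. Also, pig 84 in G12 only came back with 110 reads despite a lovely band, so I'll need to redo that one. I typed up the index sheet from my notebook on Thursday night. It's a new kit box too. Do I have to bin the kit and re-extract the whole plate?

No, keep the kit and the extracts. Almost certainly G12 and H12 have swapped identities, so your "blank" is pig 84 and the real blank got 110 reads. A tube with no measurable DNA and no band is very unlikely to give 31,000 reads of a full pig gut community, and the pig next door is missing just that. Kit contamination usually looks like water and soil organisms such as Ralstonia or Bradyrhizobium.

The likeliest slip is in Thursday's typing. Compare the index pairs for those two wells in the submitted sheet with your notebook and the index plate map. Check the rest of column 12 and the other columns while you're there, since a swap between two pigs wouldn't show up like this. If you find the error, correct the sheet, demultiplex again and keep a note of the change. Pig 84 then won't need redoing.

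If the sheet matches your notebook, the index primers probably went into each other's wells or, in a two-step prep, the products were switched going into the indexing PCR. In that case, don't relabel on inference alone. Repeat the PCR from the original pig 84 and blank extracts with fresh indexes, include a water control, and add them to the next run. Pig 84 should match the 31,000-read profile, and the blank should stay nearly empty. If there's no run coming, a 16S qPCR will confirm the blank is clean that day, and you can leave pig 84 out until it's verified.

Spillover from a neighbouring well is a distant third, because it wouldn't explain pig 84's missing reads. Only if the blank extract amplifies strongly on repeat would I run fresh kit blanks and re-extract the neighbouring samples.

A few pig gut reads among the 110 would be ordinary cross-talk. Next time, put the blank in a different interior well on each plate and generate the index sheet directly from the plate map.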